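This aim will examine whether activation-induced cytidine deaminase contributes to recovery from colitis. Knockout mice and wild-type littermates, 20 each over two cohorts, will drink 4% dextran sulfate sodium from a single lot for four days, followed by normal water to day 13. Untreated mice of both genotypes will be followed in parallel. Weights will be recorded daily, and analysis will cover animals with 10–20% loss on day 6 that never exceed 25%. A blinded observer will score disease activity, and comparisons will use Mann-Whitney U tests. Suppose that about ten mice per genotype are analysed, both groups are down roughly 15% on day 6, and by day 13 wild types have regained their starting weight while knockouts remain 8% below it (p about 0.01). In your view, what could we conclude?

The first thing I'd consider is what the dextran sulfate does besides injuring the epithelium. It comes in the drinking water, so the dose depends on thirst, and it lets gut bacteria reach the tissue. Knockouts could therefore receive a different insult. However, one lot, littermates and matching 15% losses on day 6 make a substantially greater initial injury unlikely, although weight is an imperfect measure of ulceration. Knockouts lack IgA and may handle those bacteria differently, but that would be a route by which the gene affects recovery. Plain water and daily handling are shared, and the untreated mice will reveal any baseline difference in growth.

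The weight window deserves thought because it removes half the animals. To manufacture this result, it would have to retain slow-recovering knockouts and fast-recovering wild types from populations that otherwise recover alike. That could happen if the genotypes had very different injury distributions, but you apply one predefined rule, retain similar numbers and obtain the same day 6 loss. The 25% ceiling acts partly during recovery, yet if knockouts do worse, it removes their worst cases and shrinks the gap. Selection is an unlikely source of an eight-point difference, and listing exclusions by genotype and direction will let readers see that.

I would conclude that activation-induced cytidine deaminase contributes to recovery from moderate dextran sulfate colitis, since knockouts regain weight more slowly after a comparable initial loss. Concordant disease activity scores would strengthen that reading. The conclusion applies to mice within your severity window and through day 13. It doesn't distinguish delayed from permanently incomplete recovery, or establish whether the enzyme acts through antibodies, the microbiota or the epithelium itself.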